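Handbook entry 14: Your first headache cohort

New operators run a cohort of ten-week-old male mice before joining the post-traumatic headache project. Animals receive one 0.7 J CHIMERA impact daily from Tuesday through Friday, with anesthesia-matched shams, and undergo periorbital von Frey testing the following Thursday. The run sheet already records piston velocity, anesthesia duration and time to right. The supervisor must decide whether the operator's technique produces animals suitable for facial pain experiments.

Mice with equally delayed righting can have very different facial thresholds. Bregma hits tend to produce allodynia, while hits about 5 mm anterior may produce none that we can detect. The run sheet alone therefore cannot qualify an operator.

1. Align the head by external landmarks to center contact over bregma. This step matters most, because correct energy does not ensure the phenotype at another site.
2. Ink the piston and log every mark, since righting times will not reveal drift.
3. Compare thresholds with concurrent shams, because sensitization must be measured directly.
4. Score grimace around day five after the last hit, and measure trigeminal Egr1 around day seven. Brain Gfap, Aif1 and Cd68 are insufficient confirmation, as glial expression can rise without allodynia.
5. If righting is slow but thresholds are normal, review the marks before changing energy or filaments. Add a verified bregma group as a positive control.
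6. Correct any visible offset. Evidence is limited to males under narrow conditions and gives no safe tolerance, so pilot any alternative site against bregma and sham.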